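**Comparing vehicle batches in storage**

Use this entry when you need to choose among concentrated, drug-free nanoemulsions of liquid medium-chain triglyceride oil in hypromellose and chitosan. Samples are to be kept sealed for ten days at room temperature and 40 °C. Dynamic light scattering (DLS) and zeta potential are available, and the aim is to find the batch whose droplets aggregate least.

1. Check whether anything can crystallise, because concentrated azelaic acid nanosuspensions grow needles that DLS overlooks. These vehicles have no drug and their oil stays liquid, so no needle screen is required.
2. Measure initial Z-average, polydispersity and zeta potential, since each batch needs its own baseline.
3. Repeat after storage at identical dilution and measurement temperature, so that changes reflect the sample.
4. Invert each vial to confirm that any cream layer redisperses.
5. Select the readily redispersed batch with the least size drift, because widespread aggregation raises the DLS size.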